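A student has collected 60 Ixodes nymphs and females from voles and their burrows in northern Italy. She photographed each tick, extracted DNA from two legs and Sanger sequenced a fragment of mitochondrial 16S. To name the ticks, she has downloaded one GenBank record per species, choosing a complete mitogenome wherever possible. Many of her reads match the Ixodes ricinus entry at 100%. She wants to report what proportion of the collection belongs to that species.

**1. Do the perfect matches establish the species?**

No. They establish that the sequences agree, while the name depends on the record. The 16S region of the complete mitogenome JN248424.2, labelled *I. ricinus*, matches *I. acuminatus*. If that is her only *I. ricinus* entry, *I. acuminatus* will be counted under the wrong name, and real *I. ricinus* may go unassigned. No identity cutoff removes a perfect match, and without a correctly labelled *I. acuminatus* sequence, no rival hit will warn her.

**2. What should she do before counting?**

She should first audit her references, which matters more than any search setting.

- She lists the ticks plausible on local voles, including synonyms, and notes which lack sequences for each marker.
- She gathers several independent records per species, preferably from morphologically identified vouchers, and sequences her own vouchers to fill gaps.
- She aligns references and reads over the exact amplicon, mitogenomes included, and builds a bootstrapped maximum-likelihood tree for each marker.
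- She sets aside, pending verification, references that group with another species or fall far outside their own.
- She calculates distance as differing sites divided by compared sites, then places cutoffs in the gap between within-species and between-species distances among verified records.
- She compares each read with the other records bearing its top hit's name. One perfect match among otherwise distant records makes that record suspect.

**3. When can she accept a name?**

She can accept it when the tree, morphology and a second marker agree. COI helps because it draws on different reference records, although hybrids and species sharing mitochondria require nuclear markers. If host or morphology contradicts a hit, she should investigate both the reference and contamination, use a provisional name and keep the voucher. An outlying record may also represent a real lineage. Finally, she should test her database on known specimens left out of it.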